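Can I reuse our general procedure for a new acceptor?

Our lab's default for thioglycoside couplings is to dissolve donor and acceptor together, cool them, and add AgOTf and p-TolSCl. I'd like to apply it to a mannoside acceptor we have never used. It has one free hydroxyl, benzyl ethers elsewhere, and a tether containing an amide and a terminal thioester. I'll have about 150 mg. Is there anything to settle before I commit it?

Best answer: Settle the order of addition. Premixed couplings can give little product, as happens with an N-acetylglucosamine acceptor bearing a thioester linker. Whether that extends to a mannoside is unknown, so spend a few milligrams finding out.

Treat the acceptor with promoter under your intended conditions, leaving out the donor. Quench, then examine it by TLC and mass spectrometry.

If the thioester has reacted, activate the donor before adding the acceptor. Do the same if another group has reacted, but don't expect a sulfur-free tether to solve that problem. If the acceptor is intact, run both orders on a small scale and take the better one forward.

For the donor-first order, cool the donor over 4 Å sieves in dry dichloromethane to −78 °C. Stir with AgOTf (3 equivalents) for five minutes, then add p-TolSCl (1 equivalent). Wait for complete donor consumption by TLC before feeding in acceptor (0.9 equivalent). Bring it to −20 °C over an hour and quench with diisopropylethylamine when the acceptor has gone. If you can't spare material for the check, use this order.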